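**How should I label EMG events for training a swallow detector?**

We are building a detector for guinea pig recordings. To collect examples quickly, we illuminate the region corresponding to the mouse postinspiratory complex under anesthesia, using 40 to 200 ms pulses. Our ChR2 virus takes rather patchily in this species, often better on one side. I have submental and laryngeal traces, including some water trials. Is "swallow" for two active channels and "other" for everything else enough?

Use four labels, and reserve one for paired bursts in the wrong order. In anesthetized mice, sparse, uneven expression can make both channels fire with the laryngeal peak leading. That activity is confined to the pulse and gets longer as the pulse does. Your scheme would teach the detector to call it swallowing.

For each event, take laryngeal peak time minus submental peak time. Then fit burst length against pulse length, separately by animal and pattern. Use "swallow" when the lag is positive, activity continues after short pulses, and the slope is close to zero. Use "atypical mixed" for two clear bursts with a negative lag and positive slope. Use "laryngeal activation" for mostly laryngeal activity that follows the pulse, and "no response" when nothing is evoked. Flag unclear events and withhold them from training.

The mouse evidence is preliminary and may not carry over to guinea pigs. Confirm the normal order in your water trials, then have someone blind to the traces count cells on each side to see whether reversals accompany poor expression.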